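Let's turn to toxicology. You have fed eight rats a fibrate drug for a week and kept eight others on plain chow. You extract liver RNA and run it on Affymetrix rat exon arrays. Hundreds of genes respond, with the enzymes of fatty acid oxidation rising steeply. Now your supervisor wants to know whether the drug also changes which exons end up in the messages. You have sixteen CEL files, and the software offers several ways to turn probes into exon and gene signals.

That choice of summary matters more than anything you do afterward. You will calculate a splicing index, the log2 exon change minus the log2 gene change, and expression cancels only if both respond to it equally.

You may be tempted by PLIER for exons and IterPLIER for genes. But IterPLIER tends to give bigger changes, probably because it favors bright probesets. Imagine a gene whose splicing stays constant. Its exon reads plus two, the gene reads plus three, and you get minus one. You have just called a skipped exon. In a repressed gene, you would call inclusion. Tightening the p-value will not help, because the error is systematic.

So run RMA for both exons and genes. The output is already log2. Keep reliably detected, uniquely hybridizing exons in expressed genes, subtract gene from exon in each rat, and test between diets.

Then plot the index against gene change. You want a correlation near zero. Passing that check doesn't prove any individual event, so take your candidates to RT-PCR.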